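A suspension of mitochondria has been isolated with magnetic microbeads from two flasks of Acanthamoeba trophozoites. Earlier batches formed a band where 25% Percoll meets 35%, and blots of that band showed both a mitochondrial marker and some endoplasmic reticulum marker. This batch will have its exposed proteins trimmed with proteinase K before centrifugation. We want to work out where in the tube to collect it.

A band forms where particles meet a layer denser than themselves. The particle here is a mitochondrion together with everything stuck to it.

Give the mitochondrion volume V and density M, and give its attached membranes volume v and density L. The combined density is D = (VM + vL)/(V + v). Because L is less than M, the attachments hold D below M. Cutting their protein tethers removes very little protein mass, yet it sends v toward zero and raises D toward M.

One might instead predict a rise in the tube as heavy beads detach. However, untreated mitochondria stop at the same interface with or without beads, so we can omit that term.

The 25%, 35% and 50% layers start near 1.07, 1.08 and 1.10 g/mL. A slight gain in D can therefore carry intact mitochondria through the middle layer. **Expect the digested band at 35%/50%.** The procedure follows from this.

1. Combine equal volumes of stock Percoll and double-strength buffer for 50% Percoll in 0.28 M sucrose, diluting onward with isotonic buffer. Stack 2 mL of 50%, 2 mL of 35% and 4 mL of 25% per tube.
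2. Wash away inhibitors and reserve an untreated control.
3. Digest for 10 minutes at room temperature, titrating so that surface proteins are cut and intermembrane-space proteins survive.
4. Chill, bring to 0.5 mM PMSF, and add two volumes of cold buffer containing inhibitors. Sediment at 12,000 g for 6 minutes and resuspend gently.
5. Centrifuge sample and control on separate gradients in swinging buckets at about 42,000 g and 4 °C for 60 minutes.
6. Take about 2 mL from each interface by side puncture. Dilute each with 12 mL of isotonic buffer and pellet at 15,000 g for 10 minutes.

The float model has not been tested directly, and the shift rests on one strain. Compare both markers across your fractions, and examine membrane integrity by electron microscopy.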